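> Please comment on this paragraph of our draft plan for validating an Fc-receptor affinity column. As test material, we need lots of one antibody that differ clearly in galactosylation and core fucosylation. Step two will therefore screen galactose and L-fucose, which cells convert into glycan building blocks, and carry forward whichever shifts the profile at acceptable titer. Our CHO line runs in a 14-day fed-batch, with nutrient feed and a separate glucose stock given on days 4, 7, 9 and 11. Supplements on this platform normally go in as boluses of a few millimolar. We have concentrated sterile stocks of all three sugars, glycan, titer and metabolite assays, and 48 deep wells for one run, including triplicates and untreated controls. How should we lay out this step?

The purpose of this step is to obtain widely separated glycan profiles from a single run. The default layout would add a few millimolar of each sugar to normal feeding, so the question is whether that could give a misleadingly flat result.

Timing is an unlikely obstacle, because most antibody is made after feeding begins on day 4. Replication is also adequate, since only large shifts are useful. The continuing glucose supply is more troubling. From known CHO physiology, galactose shares transporters with glucose and is consumed slowly while glucose is plentiful. Small boluses can raise galactosylation, but here each would arrive alongside a fresh excess of its competitor. A weak response could then reflect the feeding regime and wrongly eliminate a useful sugar.

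Because glucose comes as a separate stock, it can be reduced without cutting other nutrients. Galactose can therefore be tested as a partial replacement, although results differ between labs on whether this works better than a bolus. Complete withdrawal risks losing titer, especially with fucose, which is not a useful fuel for these cells.

Fucose has a further limitation. CHO antibodies are usually already about 90% or more fucosylated, leaving little room for an increase. Glucose restriction might itself lower fucosylation, with added fucose restoring it, but that is only a possibility.

The 48 wells should hold sixteen conditions in triplicate, crossing normal and reduced glucose with eight treatments. These are no supplement, galactose at 3, 10 or 20 mM per feed, fucose at 3 or 20 mM, and both sugars together at the low or high dose. All wells receive the usual nutrient feed on the usual days. In the reduced arm, measured glucose consumption should set each top-up so that the concentration falls to a few millimolar before the next feed without running out. Day 14 glycans and titer are then compared with both unsupplemented controls.

A useful galactosylation range is likely, whereas a useful fucosylation range is doubtful and may ultimately require an inhibitor. Step two should test the sugars both on top of glucose and in partial replacement of it.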